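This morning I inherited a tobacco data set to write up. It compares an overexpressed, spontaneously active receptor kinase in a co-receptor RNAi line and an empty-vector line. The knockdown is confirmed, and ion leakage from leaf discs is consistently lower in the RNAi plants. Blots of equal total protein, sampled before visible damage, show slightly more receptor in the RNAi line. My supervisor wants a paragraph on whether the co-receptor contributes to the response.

I would distrust this comparison if removing the partner had depleted the receptor, because scarcity could then mimic failed signalling. That would call for dominant-negative variants and phosphorylation measured per receptor. But these RNAi plants contain slightly more receptor, so shortage cannot explain their weaker response.

I will analyse it normally. I will express leakage as a fraction of total conductivity, average the discs within each plant and report the difference between lines with a confidence interval. With the blot alongside, my paragraph will say that the co-receptor contributes to the response.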